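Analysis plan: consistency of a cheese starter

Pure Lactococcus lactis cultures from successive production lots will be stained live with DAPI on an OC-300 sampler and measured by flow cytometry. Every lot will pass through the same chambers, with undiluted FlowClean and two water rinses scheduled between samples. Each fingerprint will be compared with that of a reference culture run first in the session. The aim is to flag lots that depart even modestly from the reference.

The scheduled wash could itself make a lot look different. On this sampler, live Kocuria rhizophila gives slightly altered DAPI fingerprints after undiluted or 10% FlowClean, even with two rinses. Whether that reflects lingering cleaner alone or partly variation among cultures, 1% is the better starting point, since it shows no such change and removes cells about as well as 10%.

We will therefore mix 10 mL of cleaner with 990 mL of ultrapure water, pass it through all ports, chambers and syringes after each measurement, and follow with two ultrapure rinses.

To see whether this suits Lactococcus, we will divide one culture and, after a background water blank, alternate samples and blanks a few times each with water, 1% and undiluted cleaner. Each blank's concentration, less background, divided by that of the preceding sample gives carryover. We provisionally expect about 1–4%, so traces resembling the previous lot will not trigger a flag.

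Lots will be screened with the 1% wash, provided its fingerprints match the water-only ones and its carryover is near the lowest obtained.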